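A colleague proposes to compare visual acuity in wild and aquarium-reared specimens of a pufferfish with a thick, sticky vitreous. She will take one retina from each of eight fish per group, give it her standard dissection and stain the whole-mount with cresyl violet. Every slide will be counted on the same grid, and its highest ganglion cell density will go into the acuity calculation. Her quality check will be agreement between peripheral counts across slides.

The quality check needs changing, because sound peripheral counts do not validate a central peak. Missing half the cells at that peak would lower estimated acuity by about 30%, and could pass for an effect of rearing.

In Picasso triggerfish, vitreous can persist along the central meridian, and mounts with remnants can stain too faintly to count, most likely because of those remnants. She should look for this in her pufferfish. A low, broken band would have several candidate explanations, including leftover vitreous, coarse sampling and crowded cells being undercounted.

She should record remnants, compare central with peripheral staining before counting, and enter faint areas as missing. The second eyes should be kept so that she can try a more thorough removal. If staining is uneven, she should clear one retina especially well in a few fish, prepare its partner routinely, stain both together and count blind on matching grids. Faint, low-count patches confined to remnants and absent from cleared partners would implicate vitreous.

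I recommend proceeding, with acuity calculated only from mounts evenly stained through the band and peak.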